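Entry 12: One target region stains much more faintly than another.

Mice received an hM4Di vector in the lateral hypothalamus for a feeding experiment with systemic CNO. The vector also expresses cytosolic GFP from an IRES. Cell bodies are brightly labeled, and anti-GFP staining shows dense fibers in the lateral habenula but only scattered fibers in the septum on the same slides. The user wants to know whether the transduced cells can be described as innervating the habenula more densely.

Faint axonal label is misleading when the stained tag is fused to the receptor, because axons that receive little receptor can escape detection while their cell bodies still respond to CNO. Here the IRES makes GFP a separate protein, which fills the cells independently of receptor trafficking. Read it as an ordinary anterograde tracer.

Image both regions with the same settings, subtract background, and compare the fraction of area occupied by fibers in each mouse. If the difference is consistent, report that the transduced neurons innervate the habenula more densely than the septum.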